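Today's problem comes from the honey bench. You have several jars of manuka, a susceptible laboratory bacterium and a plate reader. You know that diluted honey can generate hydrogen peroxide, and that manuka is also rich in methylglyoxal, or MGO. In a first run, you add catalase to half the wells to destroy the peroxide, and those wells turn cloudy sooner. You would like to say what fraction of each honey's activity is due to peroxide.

You will be tempted to call that whole improvement peroxide. But catalase can also weaken inhibition by MGO alone, so you may overstate peroxide and understate everything else. Neither a catalase-only well nor a peroxide spike will warn you, because neither asks what catalase does to MGO.

So ask directly. Make artificial honey with MGO matched to each jar, or bracket unknown contents with 200, 600 and 1,500 mg/kg. Dilute real and artificial honeys identically across 1–32% w/v, with and without catalase, adding intermediate doses where growth is delayed. Keep untreated, catalase-only and sugar-only wells. Use the least catalase that clears a peroxide spike in honey, and try an equal mass of albumin. The mechanism is unproven, but rescue by albumin would suggest protein binding.

Inoculate about 1,000 cells/mL and read for 24 hours. Why so long? Sub-inhibitory manuka mainly lengthens lag. Stop early and a late culture looks fully inhibited; read only the endpoint and it looks untouched.

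Interpolate when each well reaches 10% of the untreated maximum blank-corrected optical density. Subtract the time for broth with the same catalase treatment, and call that delay D. Wells that never cross are reported as over 24 hours and left out of the subtraction. At each concentration, calculate:

P = D(honey) − D(honey + catalase)

R = D(MGO) − D(MGO + catalase)

Your peroxide share lies roughly between (P − R)/D(honey) and P/D(honey). Unless P exceeds R beyond replicate error, you have not shown a peroxide contribution. If R is negligible, plain subtraction will do.

This adjustment is unvalidated. It assumes that delays add and that MGO behaves alike in both honeys, so check it by measuring peroxide production in the diluted samples. Do not label the whole remainder MGO, since other components inhibit too. Finally, if growth is all-or-nothing, compare minimum inhibitory concentrations instead.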